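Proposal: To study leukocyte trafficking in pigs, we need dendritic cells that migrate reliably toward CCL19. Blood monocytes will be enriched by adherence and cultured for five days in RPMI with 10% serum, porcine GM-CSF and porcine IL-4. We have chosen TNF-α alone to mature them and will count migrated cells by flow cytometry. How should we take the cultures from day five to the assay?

Review: Two treatments follow each other in the same cells, and nothing yet ends the first. That matters in any sequential protocol, since what promotes an intermediate state can hold cells there when they are asked to leave it.

IL-4 is the candidate here. In human monocyte-derived dendritic cells matured with TNF-α alone, it lowers CCR7, chemotaxis and the ability to stimulate T cells, with CCR7 affected at just 1 ng/mL. I can only suspect that pig cells behave likewise. If they do, you would get sluggish cells and might dismiss TNF-α as ineffective in this species.

For human cells, the answer is to wash out IL-4 thoroughly and continue with only GM-CSF and TNF-α, and I would pilot that here. Recover floating and attached cells, pellet them, and wash two or three times in ample cytokine-free RPMI. Mature for 48 hours in fresh serum-containing medium, taking the human doses of 1000 U/mL GM-CSF and 20 ng/mL TNF-α as starting points. For each animal, add IL-4 back to one portion and keep another immature. Measure migration toward CCL19, subtracting each portion's own migration toward medium alone. If the suspicion holds, the cells matured without IL-4 should migrate best, and withdrawal should become your standard method.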